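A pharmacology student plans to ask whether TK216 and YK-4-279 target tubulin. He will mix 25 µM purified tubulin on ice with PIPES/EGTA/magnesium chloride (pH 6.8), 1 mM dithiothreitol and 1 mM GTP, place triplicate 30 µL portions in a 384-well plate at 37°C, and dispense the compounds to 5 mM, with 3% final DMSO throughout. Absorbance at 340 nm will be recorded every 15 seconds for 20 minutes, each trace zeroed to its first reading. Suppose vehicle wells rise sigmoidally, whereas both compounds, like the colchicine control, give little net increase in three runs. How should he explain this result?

Let's first work out what is in each well. We have 25 µM tubulin and 5 mM compound, a 200-fold excess and nearly 2 mg/ml of a hydrophobic molecule in only 3% DMSO. These compounds act on cells at around a micromolar. At a few micromolar we would have little reason to suspect nonspecific effects, but we are roughly a thousand times higher, and both will very likely precipitate.

What does that do to the reading? Absorbance at 340 nm reports scattering from any particle, plus absorption by the compound. A cloudy well starts high, and zeroing to the first reading hides that. If precipitate then settles or partly dissolves on warming, its falling signal can cancel real assembly, and a very high baseline can compress any rise. We could see little net increase even with microtubules forming.

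Assembly could also fail for an uninformative reason. We have about 2.5 mg/ml tubulin alongside a comparable mass of compound, whose particles can adsorb or denature protein. Without glycerol or another assembly promoter, losing even part of the active tubulin can sharply slow nucleation. The vehicle and colchicine wells show that the tubulin works and can be inhibited, but they exclude neither artefact, and both artefacts would recur in all three runs.

He should therefore report the result as uninterpretable for tubulin targeting, since precipitation or nonspecific protein disruption could readily explain it, even if the compounds are real inhibitors. He should check whether 5 mM was meant to be 5 µM, inspect the raw starting absorbances, and repeat over roughly 0.5–50 µM, staying within confirmed solubility and including compound-only wells and an inactive analogue or enantiomer. Dose-dependent inhibition in initially clear wells, backed by microscopy or sedimentation, would then support direct inhibition of tubulin polymerisation.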